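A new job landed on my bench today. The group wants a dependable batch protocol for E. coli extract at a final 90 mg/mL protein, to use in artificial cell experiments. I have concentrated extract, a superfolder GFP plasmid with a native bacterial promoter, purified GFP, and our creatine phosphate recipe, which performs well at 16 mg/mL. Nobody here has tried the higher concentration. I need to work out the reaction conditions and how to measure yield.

Simply adding extract and retuning magnesium could leave me with a small fraction of our normal yield. The optimum for nucleoside triphosphates (NTPs) rises with extract concentration, so that is the main variable to explore. I cannot find it in cheap dilute reactions, because high NTP levels inhibit those.

1. I will assay the extract's protein and calculate final mg/mL, excluding RNA.

2. I will keep the NTP stock out of the premix. At 1×, a reaction contains 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP.

3. Using 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, I will start from 2× NTP and about 14 mM added magnesium. The essential grid is 1×, 2× and 3× at both 16 and 90 mg/mL.

4. If yield is still rising at 3×, I will extend toward 6×. Any change of energy source will mean a fresh grid.

5. I will retune magnesium around the best NTP level, including extract carryover. Each 1× adds about 3.3 mM of magnesium-binding nucleotide.

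6. Because this much extract autofluoresces strongly, I will run unboiled samples on SDS-PAGE and measure the fluorescent band against purified standards on the same gel.

7. On separate days, I will check that extra NTPs help at 90 mg/mL and that the optimum lies above the one at 16.

Success means getting back near our ordinary yield, and I should not promise more. If the group needs faster synthesis, I can dialyze through a 10 kDa membrane against about 30 volumes of stirred feed. I would then titrate again, since dialysis lowers the NTP requirement.

The mechanism is unsettled, and the evidence rests on one extract preparation method and one reporter. These amounts are starting points, and my own grid will decide the protocol.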